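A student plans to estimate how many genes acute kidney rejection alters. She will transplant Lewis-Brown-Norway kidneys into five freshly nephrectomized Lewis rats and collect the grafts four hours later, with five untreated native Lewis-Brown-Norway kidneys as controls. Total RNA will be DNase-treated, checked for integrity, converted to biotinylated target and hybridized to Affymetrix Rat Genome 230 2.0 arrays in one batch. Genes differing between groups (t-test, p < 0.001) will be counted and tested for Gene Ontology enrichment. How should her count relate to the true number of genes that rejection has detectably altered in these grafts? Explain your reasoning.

Start with what separates her two groups. The grafts have met a foreign immune system, but they have also been removed, left without blood flow and reperfused in an animal that has just undergone anesthesia and nephrectomy. The controls have had none of this. Matching the donor strain and processing the arrays together takes care of genotype and batch, but the transplant procedure falls on one side only and cannot cancel.

That would be tolerable if its effects were small beside those of rejection, but at four hours you should expect the reverse. Ischemia and reperfusion rapidly induce immediate-early genes, heat-shock proteins, chemokines and adhesion molecules. An unsensitized Lewis recipient will respond to the Brown Norway antigens, but its T cells need days to be primed, expand and infiltrate. Some early innate recognition is possible, though it is likely to be minor against the injury. Gene Ontology enrichment won't separate the two, because sterile injury also produces inflammatory and immune terms.

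The statistical threshold is a smaller concern. About 31,000 probe sets tested at p < 0.001 would give up to roughly 30 chance hits, and redundant probe sets need collapsing into genes. That is modest beside an injury response that could plausibly involve hundreds of genes. Five animals per group will also miss subtle changes, but that doesn't make her count a conservative estimate of detectable rejection effects.

Her count should greatly overestimate the number of genes detectably altered by rejection, which may be close to zero at four hours. Most hits will be real responses to transplantation. She needs Lewis-Brown-Norway kidneys grafted into Lewis-Brown-Norway recipients, with matched surgery, ischemia and collection times, and should compare the allografts directly with those. Adding a later point, around day four, would capture established acute rejection.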